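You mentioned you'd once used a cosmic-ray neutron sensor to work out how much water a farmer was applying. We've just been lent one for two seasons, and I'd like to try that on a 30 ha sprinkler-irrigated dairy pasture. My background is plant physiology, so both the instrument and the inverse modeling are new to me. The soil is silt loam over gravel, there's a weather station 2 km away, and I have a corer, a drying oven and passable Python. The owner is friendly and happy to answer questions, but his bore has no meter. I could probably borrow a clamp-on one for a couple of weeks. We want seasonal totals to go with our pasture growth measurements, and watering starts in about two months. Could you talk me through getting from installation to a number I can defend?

I'd fit irrigation in a daily soil water model and check it against pumping. Borrow that meter to measure flow, then multiply by pump hours from an hour counter or the owner's log.

Install the sensor mid-pasture now, with rain gauges inside and outside the sprinklers. Calibrate against oven-dried cores to 30 cm from about 18 spots, mostly within 50 m, measuring bulk density and stones. Repeat at contrasting wetness. The Python package crspy handles pressure, humidity and incoming neutron corrections.

Tune an FAO-56 water balance on the weeks before watering, then fit depth per pass using the owner's dates. The sensor misses drainage into gravel, so trust pumping totals if they're higher. For your uncertainty range, refit while varying calibration, evapotranspiration and drainage, then test on season two.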